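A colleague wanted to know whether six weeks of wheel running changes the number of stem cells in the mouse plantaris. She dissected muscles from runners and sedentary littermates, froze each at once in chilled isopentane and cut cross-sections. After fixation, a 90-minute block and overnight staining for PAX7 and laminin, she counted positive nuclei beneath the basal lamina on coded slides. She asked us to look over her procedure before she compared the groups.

Her procedure is sound. Preparation becomes a concern when living muscle sits in warm digestive enzymes, because this activates p38 and JNK in the stem cells and reduces their survival. That is when a short digestion with inhibitors of both kinases is needed. These muscles were frozen intact straight after dissection, and the long incubations involved only fixed sections, which cannot mount a stress response. She should go ahead, expressing the counts per hundred fibres and comparing the groups with each mouse as one replicate.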